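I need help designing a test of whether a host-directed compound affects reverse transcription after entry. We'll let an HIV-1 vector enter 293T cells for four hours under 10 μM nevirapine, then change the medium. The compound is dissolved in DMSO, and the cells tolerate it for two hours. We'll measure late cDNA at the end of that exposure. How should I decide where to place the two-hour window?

You are testing a second treatment in the wake of a first. To show inhibition, the second needs a process that is running, and withdrawing the first doesn't ensure that. Where suppression lingers, test and control can both sit near the floor, leaving almost no difference to detect.

Here, your DMSO control must make a measurable amount of cDNA within two hours. If it barely moves, even a strong inhibitor could look inactive, and you might wrongly conclude that your compound does nothing after entry.

That is a real prospect immediately after your medium change. In 293T cells, this nevirapine pulse is followed by hours of flat or slow accumulation, especially of late products. The explanation is still open, and correcting for particle decay won't give you a safe waiting time, since that still predicts too much synthesis.

Choose the window by mapping recovery without your compound first. Set up wells with no nevirapine, with the pulse, and with nevirapine throughout, and change the medium in all of them. Collect early and late cDNA at washout, hourly and the next day, sharing one untreated reference. Look for two hours in which the pulsed wells clearly outpace the continuously blocked ones and approach the untreated initial slope. If there is no such stretch, reduce the dose, shorten the pulse or wash more, and measure again. Add your compound only during a window in which you have shown that synthesis is under way.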